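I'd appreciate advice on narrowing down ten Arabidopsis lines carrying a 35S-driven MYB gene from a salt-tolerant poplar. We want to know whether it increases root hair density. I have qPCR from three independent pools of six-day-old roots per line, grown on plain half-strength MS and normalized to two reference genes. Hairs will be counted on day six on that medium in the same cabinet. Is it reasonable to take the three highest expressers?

Yes, take those three. A ranking from ordinary plates can mislead when the phenotype is scored under stress, because the treatment may lower even a 35S-driven transcript. You will count hairs on the same plain medium, in the same tissue and at the same age as you measured expression, so your ranking already describes the roots being scored.

Confirm that the lines are independent insertions, grow them beside wild type on replicate plates, and count hairs blind over a fixed root segment. Look for a consistent change across all three.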